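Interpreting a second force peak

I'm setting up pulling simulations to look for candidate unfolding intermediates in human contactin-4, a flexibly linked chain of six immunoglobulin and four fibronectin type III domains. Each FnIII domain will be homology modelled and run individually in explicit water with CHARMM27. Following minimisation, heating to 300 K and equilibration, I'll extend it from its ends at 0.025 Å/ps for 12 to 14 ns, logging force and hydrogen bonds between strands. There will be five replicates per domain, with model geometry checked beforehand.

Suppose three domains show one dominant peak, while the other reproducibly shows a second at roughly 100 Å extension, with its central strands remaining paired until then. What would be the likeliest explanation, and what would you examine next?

The likeliest explanation is a mechanical unfolding intermediate. The first peak marks terminal strands detaching, and the second marks rupture of the surviving core. Next, align force traces with hydrogen bond counts for each strand pair, identify the bonds and hydrophobic contacts lost at the second peak, and compare those positions across all four domains. Then test the intermediate's persistence with slower pulls or constant force, since 0.025 Å/ps is far faster than experimental pulling.

An extension of 100 Å corresponds to releasing roughly 30 residues from a domain of about 100, leaving enough for a folded core. Reproducibility and continued strand pairing argue against a random snag. The other three domains probably lose most of their resistance at one barrier.

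Could the missing neighbours change this reading? They would need to form substantial contacts with the strands that detach. In a flexibly linked chain they mainly transmit tension through the termini, as your pulling already does, so the isolated domain is a suitable model for identifying this candidate.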